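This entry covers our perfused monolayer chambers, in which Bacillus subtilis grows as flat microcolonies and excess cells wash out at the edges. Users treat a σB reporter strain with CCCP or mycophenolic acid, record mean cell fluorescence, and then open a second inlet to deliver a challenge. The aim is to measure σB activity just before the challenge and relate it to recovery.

Give each compound its own schedule. In a mother machine, 40 µM CCCP produces a transient signal that is half-maximal at about 20 minutes, while 60 µg/ml mycophenolic acid (MPA) produces a sustained one that is half-maximal at about 190 minutes. A shared one-hour program would challenge MPA-treated cells before most of their induction.

1. Time the arrival of dye in the chamber. Subtract this delay from each intended arrival time to set the valves, because exposure begins only when the drug reaches the cells.
2. Establish uniform exponential growth and record a baseline. Allow 10–12 hours after loading stationary-phase cells, which may start with σB already active.
3. Run the stressor alone, imaging MPA every 10 minutes for at least 10 hours. This step matters most, since the times above come from one setup, and MPA has been reported to cause pulsing on agarose pads.
4. Calculate (mean signal − baseline)/(maximum − baseline). The period when this stays above roughly 0.9 is the plateau.
5. Deliver the challenge well into the MPA plateau. Six to eight hours is an extrapolated starting estimate, and erring late is safer because the signal persists. For CCCP, aim precisely at the peak, which soon passes.
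6. For MPA, average each tracked lineage's final four to six pre-challenge frames and subtract its baseline. Confirm that the mean is flat, since a slope suggests induction is unfinished.
7. Include DMSO and ΔrsbP controls for specificity. Add an imaging-only control if ytvA is intact, because blue light can activate σB.
8. Record elongation, because hours of nucleotide depletion may alter recovery independently.
9. Compare averages with and without dying or crowded cells, which create false peaks. Decide exclusions from pre-challenge frames alone to avoid biasing survival.
10. Repeat the pilot after changing dose or chamber design, since either can shift the response.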